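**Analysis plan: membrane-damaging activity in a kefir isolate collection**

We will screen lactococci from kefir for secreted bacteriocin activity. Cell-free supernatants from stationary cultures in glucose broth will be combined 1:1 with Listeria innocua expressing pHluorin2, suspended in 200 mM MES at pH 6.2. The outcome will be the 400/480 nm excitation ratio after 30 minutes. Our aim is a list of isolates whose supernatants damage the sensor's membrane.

The ratio reliably reports membrane integrity only while pHluorin2 retains its two excitation peaks. Lactate-rich supernatant at roughly pH 4–4.5 can dim the cells and erase both, even at our buffer strength, while leaving a calculable ratio. Both the effect and its prevention by pH adjustment are established for this sensor with one nisin-producing Lactococcus lactis strain. We will take the same precaution throughout the collection.

1. **Preparation.** Acidic supernatants will be adjusted with 1 M NaOH before they meet the cells. This is the essential step, because later calculations cannot restore lost peaks. The target is pH 6.2. If exact titration is too slow for the first pass, we will allow pH 5.5–6.5, a shortcut that rests on bench experience.

2. **Controls.** Every plate will carry cells in medium and permeabilized cells. If these fail to separate, we will troubleshoot and repeat the plate.

3. **Acquisition.** We will record emission at 520 nm after excitation at 400, 440 and 480 nm, retaining all three intensities.

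4. **Acceptance.** A well will qualify only if F440 < (F400 + F480)/2. This rule identifies spectra that have lost their central trough. Whether it improves the accuracy of hit calling remains undetermined.

5. **Scoring.** For qualifying wells, we will calculate F400/F480. A fall from the medium control toward the permeabilized control, beyond the scatter of control replicates, will define a provisional hit.

6. **Failed wells.** These will be recorded as unresolved and assayed again at pH 6.2. Counting them as hits would rely on an uninterpretable number, while excluding them could remove true producers.

7. **Confirmation.** Each provisional hit will be regrown and its fresh supernatant titrated precisely to pH 6.2. We will list an isolate as active when that sample both meets the acceptance rule and lowers the ratio.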